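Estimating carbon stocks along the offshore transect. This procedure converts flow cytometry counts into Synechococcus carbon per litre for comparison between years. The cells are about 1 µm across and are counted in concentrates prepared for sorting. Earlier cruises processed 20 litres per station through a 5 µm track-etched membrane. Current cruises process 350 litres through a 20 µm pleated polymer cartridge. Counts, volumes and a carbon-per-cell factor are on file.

Establish each rig's recovery before comparing years. Fibrous cartridges retain some very small cells, and at 20 µm the loss can be a third or more, enough to mimic an ecological decline.

1. Pass diluted culture through both complete rigs at operating flow, in replicate. Divide total cells recovered by total cells added, taking each total as concentration × volume.
2. Express cartridge recovery as a fraction of membrane recovery, using the same concentrator, to isolate the prefilter's effect.
3. Include 35 µm pleated polypropylene for future cruises, because it can match the membrane. This grade is only a lightly tested starting point, so require a ratio near one and otherwise go coarser.
4. Recheck with natural water at each rig's full volume, since trapped material may shift recovery.
5. Calculate carbon per litre as (concentrate cell concentration × concentrate volume × carbon per cell) / (litres sampled × recovery), so that lost cells are counted.
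6. Mark corrected past values as approximate, because recovery may have varied between stations. Prefer counts from unfiltered water wherever they exist.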